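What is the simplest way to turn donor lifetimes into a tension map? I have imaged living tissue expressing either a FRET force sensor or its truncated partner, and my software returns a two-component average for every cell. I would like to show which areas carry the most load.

Best answer: Refit first, because the fast component is probably autofluorescence. Estimate its lifetime from the whole field, fix it for each cell, and report only the slower lifetime.

Next, verify your zero. Truncated controls usually read shorter than sensors, but limited evidence shows the reverse for two nuclear envelope sensors in mouse embryos. Compare your means, confirm matching localisation, and check that the control stays constant between areas. Donor-only should read longest, and Rho-kinase inhibition should shorten the sensor's lifetime. Then map relative differences within the sensor itself.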